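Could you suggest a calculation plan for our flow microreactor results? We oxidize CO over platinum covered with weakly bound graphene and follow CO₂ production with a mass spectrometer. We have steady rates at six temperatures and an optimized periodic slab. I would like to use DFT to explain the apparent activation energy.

Your graphene's lateral position during reaction is unknown, and such positioning can shift a barrier by around 0.7 eV. Freezing the sheet hides this and stops it lifting. Compute the pathway twice, once with graphene fully relaxed and once with its atoms fixed at their starting x and y but free in z. Include reactant entry, probably through defects or edges, and product escape. Feed each set into its own kinetic model and compare both activation energies with yours. Trust what the models share, and give a range where they differ.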